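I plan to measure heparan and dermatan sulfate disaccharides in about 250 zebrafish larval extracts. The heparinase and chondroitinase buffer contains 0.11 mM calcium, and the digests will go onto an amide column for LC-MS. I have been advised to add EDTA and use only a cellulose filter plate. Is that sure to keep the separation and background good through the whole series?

It is a sound default, though short of a guarantee, because the support is bench experience rather than a matched comparison. With calcium-containing digests, a Waters BEH Amide column loses separation relatively quickly without EDTA and keeps it with EDTA. On another amide column the benefit is untested, but I would take the same precaution.

The plate matters too. Polyethersulfone and polypropylene plates shed large amounts of PEG-like polymers into water/acetonitrile, and PEG can suppress electrospray ionization. Cellulose largely avoids that contamination.

When your larval digests are finished, bring them to 2.5 mM EDTA, even though heat alone would stop the enzymes. Heat at 95 °C for 10 minutes and centrifuge at 3364 × g for 5 minutes. Spin the supernatants the same way through a 30 kDa cellulose plate, Millipore MSUN03010, and mix the filtrates 1:1 with acetonitrile in glass. Follow resolution and signal with a pooled larval digest in each batch, and prepare all 250 extracts this way from the first plate onward.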